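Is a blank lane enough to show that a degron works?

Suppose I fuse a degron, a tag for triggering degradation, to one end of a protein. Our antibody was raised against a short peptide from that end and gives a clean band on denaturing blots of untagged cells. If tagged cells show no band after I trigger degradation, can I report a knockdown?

Best answer: The natural move is to compare that lane with untagged cells, but this assumes your antibody recognises the fusion. On denaturing Plasmodium falciparum blots, serum against the protein MTRAP's C-terminal tail misses a C-terminal degron fusion that is still present. How widely this happens is unsettled, but in your cells it would mimic knockdown.

Blot parental cells beside tagged cells grown under stabilising conditions. Probe duplicates with your antibody and one against a distant region. Look for a band heavier by the tag's mass and unique to tagged cells. Measure with an antibody that shows it, and report knockdown only if that band weakens.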